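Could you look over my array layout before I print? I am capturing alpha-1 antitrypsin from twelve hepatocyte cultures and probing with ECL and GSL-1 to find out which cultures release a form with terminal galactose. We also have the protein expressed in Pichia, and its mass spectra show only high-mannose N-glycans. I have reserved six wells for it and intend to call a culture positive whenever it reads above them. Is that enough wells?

Six wells are reasonable, but I would change their contents. ECL, GSL-1 and EEL can bind yeast protein showing only high-mannose glycans, and the first two can read higher on it than on a galactosylated form. Your threshold could therefore exclude real positives.

Make the negative from your hepatocyte protein. Digest it with β1-4-galactosidase for ECL, and with α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. Include mock digests and verify removal independently. Oxidize and block the capture antibody's glycans, confirm equal capture with an antibody probe, and work at dilutions where signal rises with input.

Set each lectin's cutoff at the digested wells' mean plus three standard deviations, first investigating any control well above buffer-only spots. A positive must exceed this and lose signal on digestion. Probe all cultures with microvirin too, since high-mannose glycans make these lectin signals ambiguous.

Evidence for the yeast binding is narrow and results differ between laboratories, so check your Pichia batch beside the digested wells before giving it any role.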